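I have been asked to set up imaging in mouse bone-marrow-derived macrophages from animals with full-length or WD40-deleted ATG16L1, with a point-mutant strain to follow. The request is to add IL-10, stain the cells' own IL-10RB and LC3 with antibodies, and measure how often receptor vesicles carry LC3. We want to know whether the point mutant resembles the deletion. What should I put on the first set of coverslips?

These are endogenous proteins in macrophages, and that changes how I start. In mouse fibroblasts with ectopic receptors and LC3B, IL-10 by itself gives almost no IL-10RB/LC3 overlap. Bafilomycin A1 pretreatment makes it substantial with full-length ATG16L1 and lower with the WD40 deletion. The requested protocol could therefore leave me with little to measure, but nobody has established that the drug helps in my system. My first coverslips should settle that.

I need six groups, with each control genotype receiving ligand alone, drug alone or both. As a starting guess, I will use 100 nM bafilomycin for an hour, then add 50 ng/ml IL-10 for 30 minutes and leave the drug on. The drug-only cells will get the same 90 minutes of exposure.

I will fix and stain all six together. Methanol at 100% and −20°C for five minutes is an option for ectopic LC3B, so I will see whether it also suits my antibodies at native protein levels.

For every cell I want the LC3-positive fraction of receptor vesicles, with the total number beside it. Deleted fibroblasts have fewer early receptor vesicles regardless of the drug, and something similar here could be mistaken for an LC3-specific defect. Rescoring with one channel shifted will give me the chance level. If drug alone produces as many double-positive vesicles per cell as the combination, I will not ascribe them to IL-10.

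If ligand alone distinguishes the controls, I will work without the drug. If nothing distinguishes them, I will rework the conditions before using mutant animals. If only the combination does, I will use it for all three strains, score the mutant as (variant − deletion)/(full-length − deletion), and write it up as overlap under bafilomycin.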